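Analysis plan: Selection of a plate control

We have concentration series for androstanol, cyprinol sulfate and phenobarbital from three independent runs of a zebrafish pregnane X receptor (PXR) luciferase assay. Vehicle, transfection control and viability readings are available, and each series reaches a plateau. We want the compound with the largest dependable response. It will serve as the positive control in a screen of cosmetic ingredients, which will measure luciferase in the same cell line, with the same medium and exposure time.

Rank the candidates by their fitted reporter maxima and adopt the highest one that is reproducible and leaves the cells healthy.

Such a ranking becomes unreliable when it is used to predict enzyme induction in primary zebrafish hepatocytes. There, steroids and bile salts can underperform, possibly because the cells clear them, and millimolar phenobarbital can overtake a better reporter agonist. Our control will be used in the very cells and conditions that produced these data, with the same readout. Any compound loss is therefore already reflected in the curves, and nothing is being extrapolated to another system.

The analysis will proceed as follows.

1. Divide each luciferase reading by its transfection control, then express it relative to the mean vehicle value on that plate.

2. Exclude concentrations showing precipitation or reduced viability, applying one cutoff to all candidates.

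3. For each compound and run, fit response = baseline + (maximum − baseline) × C^n/(EC50^n + C^n). Here C is concentration, EC50 is the half-maximal concentration and n is the Hill slope. Inspect the residuals and confirm that the retained points still define the plateau.

4. Report the mean maximum and its spread across runs, treating each run as one replicate. List EC50 separately, since it determines how much compound to add.

5. Choose the compound with the greatest mean maximum. If the leaders cannot be distinguished, prefer the less variable one. A steroid or bile salt that comes first will be accepted without any discount.

6. Set the working dose at the lowest tested concentration on the plateau, and include it with vehicle wells on every screening plate. Track the separation between these controls to detect drift.

This selection requires no hepatocyte experiment or depletion measurement. Hits from the screen will be described as activators of the zebrafish PXR reporter.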